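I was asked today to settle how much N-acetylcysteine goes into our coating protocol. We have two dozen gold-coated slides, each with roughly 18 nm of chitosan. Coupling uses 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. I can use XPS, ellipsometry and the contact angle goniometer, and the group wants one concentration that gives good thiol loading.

My instinct is to rank the slides by sulfur, but what holds this film down? Only adsorption does, and I am adding something that binds gold strongly. If excess thiol displaces chitosan, my top-ranked slide could be the most damaged. That mechanism is only an inference, but I can measure film loss.

I will run 0.5, 2, 4, 8 and 16 mg/mL alongside buffer-only, EDC/NHS-only and thiol-only controls. Each finished mixture needs a pH near 6.5 so that acid does not dissolve the film.

Dry thickness and Au 4f get the first vote. Anything thinner than the buffer control is out, particularly if gold rises. Being thinner than only the EDC/NHS control might just mean fewer adducts. Gold thiolate at 162 eV also rules a slide out, but I cannot wait for that peak, since damage starts at lower concentrations.

For what remains, I will multiply sulfur by its 164 eV thiol/disulfide fraction and pick the concentration where the plateau begins. Contact angle cannot prove grafting, so I will spend that effort rechecking film and thiol after a week in PBS at 37 °C.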